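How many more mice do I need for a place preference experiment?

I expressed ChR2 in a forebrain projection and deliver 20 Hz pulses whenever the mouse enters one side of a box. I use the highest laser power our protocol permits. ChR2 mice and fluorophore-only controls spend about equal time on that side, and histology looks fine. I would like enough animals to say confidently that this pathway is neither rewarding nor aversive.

Spend the next animals on lower powers. Extra mice at your present setting will narrow the interval there while telling you nothing about weaker stimulation. An optogenetic effect can appear at low power and be lost at high power, and activation can even switch between approach and avoidance. Opsin and membrane properties, network feedback and responses to the light itself are all possible reasons.

1. Pick at least three widely separated powers, including a very low one. Try 1, 5, 20 and 100 percent of your ceiling, extending the range within safe limits if only an end point works. This step matters most.

2. Run fluorophore-only mice at every power, since their behavior may shift too. Keep illumination restricted to time in the paired compartment.

3. Measure output at the fiber tip and convert it to irradiance. Log frequency, duty cycle and duration, and change only power. Mean irradiance is peak irradiance multiplied by duty cycle. Dial percentages will not carry over to another rig.

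4. For each power, subtract mean control preference from mean ChR2 preference and give a confidence interval. Adjust for multiple comparisons and test the group-by-power interaction. One significant setting beside a nonsignificant one does not show that they differ.

5. Examine speed and immobility. A mouse that stalls when stimulated can appear to like that side.

6. Confirm any effective power in a new cohort, ideally with recordings at effective and ineffective settings. Repeat the series whenever you change the opsin or targeted population.

7. Publish all the powers tested. For now, you can say only that you detected no preference at one setting and that a role remains possible.

Low power is not guaranteed to work. The evidence for vanishing effects rests on very few fly cell types, so only this series will tell you whether it applies to your projection.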